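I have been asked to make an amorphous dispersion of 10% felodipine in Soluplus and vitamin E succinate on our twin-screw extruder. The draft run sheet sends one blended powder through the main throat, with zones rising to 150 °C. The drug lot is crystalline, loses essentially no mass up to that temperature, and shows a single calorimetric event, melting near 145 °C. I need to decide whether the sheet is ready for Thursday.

A lone melting peak without mass loss comes from anhydrous crystals that stay intact until they melt. I would worry about preblending if this were a hydrate that became disordered on losing water, because it could recrystallize before the polymer was fluid enough to take it up. Then I would melt the carrier upstream, cool it, and feed the hydrate separately just before a strong kneading block. This lot has no water to lose, so there is no fleeting disorder to catch. I will run the preblend as drafted and check the strand under polarized light.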